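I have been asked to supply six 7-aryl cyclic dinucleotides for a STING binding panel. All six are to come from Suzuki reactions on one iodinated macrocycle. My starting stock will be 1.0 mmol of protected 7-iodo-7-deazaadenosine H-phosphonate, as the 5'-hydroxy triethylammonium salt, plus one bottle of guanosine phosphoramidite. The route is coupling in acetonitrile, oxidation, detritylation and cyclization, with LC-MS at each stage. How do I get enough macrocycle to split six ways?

All six compounds depend on the first coupling, so that is where I need to think. With the hydroxyl already exposed, I am tempted to add pyridinium trifluoroacetate and amidite straight away. But this particular salt is poorly soluble in acetonitrile and couples poorly that way. I would spend both building blocks and have little to divide, and I could not recover by adding more activator or reaching for ethylthiotetrazole.

So I will put it through dichloroacetic acid and pyridine as though it still had a DMT group. That improves its solubility and gives workable coupling.

First I will dissolve the whole 1.0 mmol in 12 mL of dichloromethane, add 10 mmol of water and about 9 mmol of dichloroacetic acid as a 6% dichloromethane solution, and stir for 10 minutes. Then I will add about 18 mmol of pyridine, strip the solvent, and strip three more times from anhydrous acetonitrile.

I must resist tidying up the residue. The pyridinium dichloroacetate in it is probably my activator, and a triethylammonium bicarbonate column would put me back where I began.

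Next I will take it up, unwashed, in about 2.5 mL of anhydrous acetonitrile and see that it has dissolved. The amidite, 1.3 mmol, goes in with enough dry acetonitrile to make about 10 mL. It gets 10 minutes at room temperature with no activator added, followed by 3 mmol of tert-butyl hydroperoxide for 30 minutes.

From there the route stays as written, and the ring closure in pyridine needs no such pretreatment of its own. I will detritylate the dimer, cyclize, and portion out the isolated macrocycle for the aryl series. The acid and pyridine step goes at the top of my first day's worksheet.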